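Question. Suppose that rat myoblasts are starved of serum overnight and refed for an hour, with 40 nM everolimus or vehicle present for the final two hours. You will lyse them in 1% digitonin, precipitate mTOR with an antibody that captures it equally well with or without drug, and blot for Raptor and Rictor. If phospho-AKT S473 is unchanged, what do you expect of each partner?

Model answer. The drug might be feared to hinder capture of mTOR, but this antibody is indifferent to it.

The harder matter is that we are asked to predict physical association from activity. An enzyme's output reflects everything acting on its substrate in the cell, including opposing enzymes and feedback, whereas a pull-down reports only the contacts that survive extraction. Either can change without the other.

Here the output is phospho-AKT and the contact is between mTOR and Rictor. Predicting that only Raptor falls may therefore overestimate Rictor recovery, and make a sound precipitation look faulty.

In similarly treated mouse fibroblasts, two hours of everolimus lowers both partners in mTOR precipitates while sparing phospho-AKT, for reasons unknown. I would suspect the same in myoblasts, though it needs testing. Run at least four matched biological replicates, and blot phospho-S6 and phospho-AKT from the same lysates. Divide each partner by precipitated mTOR, then divide the drug ratio by the vehicle ratio. If myoblasts behave like fibroblasts, both values should fall below one, and a reciprocal Rictor precipitation should bring down less mTOR.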